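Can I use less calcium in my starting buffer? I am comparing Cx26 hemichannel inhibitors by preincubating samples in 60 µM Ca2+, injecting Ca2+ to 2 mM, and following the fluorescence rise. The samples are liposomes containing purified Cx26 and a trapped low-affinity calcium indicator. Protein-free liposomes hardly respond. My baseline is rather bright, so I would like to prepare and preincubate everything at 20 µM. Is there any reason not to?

Go ahead, and use the same starting buffer for every sample in the comparison.

That particular change can cause trouble in living keratinocytes. They respond to restored Ca2+ with a short spike and then a slow wave, which accounts for most of the integrated fluorescence. Dropping from 60 to 20 µM beforehand can eliminate the wave, leaving much less signal with which to detect inhibition. The suspected explanation, still unproven, is that deprivation disables an amplifier involving internal Ca2+ stores.

Your samples are purified protein in lipid. They have no endoplasmic reticulum or receptor signaling, so there is no cellular response to protect. You can choose the buffer on the usual grounds of channel gating and indicator range.

Record a baseline, inject Ca2+, and finish with an ionophore to establish the maximum signal. Normalize the baseline-subtracted traces to that maximum change, subtract the protein-free response, and compare initial slopes with and without inhibitor. Match the solvent across samples, and run each compound on protein-free liposomes too, in case it makes the membrane leaky or alters fluorescence.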